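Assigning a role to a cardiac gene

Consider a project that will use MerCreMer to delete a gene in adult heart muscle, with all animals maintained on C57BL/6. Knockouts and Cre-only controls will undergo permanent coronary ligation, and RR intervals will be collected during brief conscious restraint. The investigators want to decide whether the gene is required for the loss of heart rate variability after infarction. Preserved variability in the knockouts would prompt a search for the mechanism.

The C57BL/6 background matters here, because the controls may look just as protected as the knockouts. Restrained homozygous MerCreMer mice of this strain keep nearly all their variability after ligation. Heterozygous C57BL/6 × 129/Sv hybrids, in contrast, run about 60–80% below unoperated animals, surgical effects included. A gene cannot be shown to be necessary for a decline that the controls never undergo.

Because laboratories report different outcomes, begin with the local Cre-only controls. Record infarcted and sham animals for ten minutes a week after surgery. Compare SDRR, the standard deviation of RR intervals, and RMSSD, the root mean square of successive differences. A distinct fall justifies keeping the background.

If verified infarcts in sufficient animals produce none, the first option is a sham-controlled pilot in C57BL/6 × 129 F1 mice. Roughly half of those infarcted will die, so six survivors call for 12 to 15 ligations. Breed the knockout cohort on the background whose controls clearly lose variability against shams and survive in acceptable numbers.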